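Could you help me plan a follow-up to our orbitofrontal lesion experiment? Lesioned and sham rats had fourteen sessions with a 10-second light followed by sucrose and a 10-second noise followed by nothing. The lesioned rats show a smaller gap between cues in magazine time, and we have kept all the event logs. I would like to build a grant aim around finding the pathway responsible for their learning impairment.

Establish the impairment first. Even intact rats differ in whether they express learning by lingering, revisiting or arriving quickly, and lesions might shift that preference. Get time, entries and cue duration minus entry latency for every trial. Standardize each within rat, across both cues and all sessions, then fit that rat's own first principal component, with approach positive. Report group × cue tests for the component and each raw measure. A difference surviving in the component strengthens your aim, whereas one confined to time suggests altered style. Lesion evidence for this approach is thin, so examine each animal's curves.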